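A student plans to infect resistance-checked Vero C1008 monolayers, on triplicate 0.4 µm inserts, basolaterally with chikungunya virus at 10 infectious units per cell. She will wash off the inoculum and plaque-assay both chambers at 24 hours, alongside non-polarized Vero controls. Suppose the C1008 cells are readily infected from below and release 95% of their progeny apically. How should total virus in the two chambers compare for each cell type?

Picture what a C1008 cell goes through. Virus reaches it through the pores, and the inoculum is washed away. Within roughly four to six hours it starts budding progeny, sending 95 upward for every five downward. A non-polarized Vero cell has no comparable sorting and buds from both surfaces. Residual inoculum should be small beside a full day's production.

Is our cell still polarized when we sample? Chikungunya shuts down host synthesis and kills Vero cells, so at this dose we may well see rounding and loosened junctions by 24 hours. The starting resistance cannot vouch for that period. But the medium holds everything released so far, including the output of intact cells, and a leak must move a lot of virus to erase the difference. A 70 nm particle diffuses only about a millimetre in a day, while the upper medium is several millimetres deep and the filter is mostly solid. Transferring 5% of the apical pool would lower 19:1 to about 9:1, but equality would require transferring nearly half. Late damage is therefore more likely to soften the bias than abolish it. Resistance and a tracer check at harvest would show how much damage occurred.

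Now let's follow a virion budding downward. It fits easily through a 400 nm pore, but it has to find one and may stick on the way. That can favour apical recovery in both cell types, particularly with low-porosity membranes, so we shouldn't demand an exact 50:50 split from the control.

We should expect C1008 cultures to have much more virus in the apical chamber, nominally 19 times as much, or about 1.3 logs. Non-polarized Vero cultures should give much more comparable totals, perhaps with some apical excess from the filter. We compare titre multiplied by volume, since the lower chamber holds more medium.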